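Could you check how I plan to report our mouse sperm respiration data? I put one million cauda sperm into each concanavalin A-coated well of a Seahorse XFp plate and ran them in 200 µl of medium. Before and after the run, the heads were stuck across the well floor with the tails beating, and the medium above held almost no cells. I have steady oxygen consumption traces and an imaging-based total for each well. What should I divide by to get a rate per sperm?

Divide each well's blank-corrected rate by its total sperm count, as usual.

That denominator fails when sperm swim throughout the medium. The instrument reads a temporary 2 µl chamber at the bottom, which encloses only 1% of an even 200 µl suspension, so free swimmers need a heavier load and normalization to the chamber's count.

Your sperm stayed bound to the floor, where the chamber forms, so the standard treatment of attached cells applies. Keep your loading and use the imaging totals. A volume correction would inflate your answer about 100-fold.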